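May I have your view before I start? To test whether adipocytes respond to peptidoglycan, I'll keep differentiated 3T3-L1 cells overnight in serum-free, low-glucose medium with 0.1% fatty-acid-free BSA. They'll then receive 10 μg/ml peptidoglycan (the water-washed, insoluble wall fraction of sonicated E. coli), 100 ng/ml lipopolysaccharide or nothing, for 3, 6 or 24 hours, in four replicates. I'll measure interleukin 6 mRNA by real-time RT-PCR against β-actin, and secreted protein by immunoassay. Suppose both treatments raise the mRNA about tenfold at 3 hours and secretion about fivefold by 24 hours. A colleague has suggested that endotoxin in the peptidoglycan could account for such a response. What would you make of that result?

On its face, that says adipocytes respond to peptidoglycan about as strongly as to lipopolysaccharide. But how much endotoxin would it take to mimic that? Your positive control is 100 ng/ml, just 1% of the mass of wall material you're adding. E. coli's outer membrane is rich in lipopolysaccharide and tethered to the peptidoglycan by lipoprotein, and sonication and water washes won't strip it away. I'd expect roughly several percent or more of that pellet to be lipopolysaccharide, enough to give the whole response. Serum-free medium won't protect you, since your control works in it, and the lipoprotein could also stimulate TLR2.

So the result would show that these cultures make interleukin 6 in response to crude E. coli wall, but you couldn't credit peptidoglycan. Before starting, switch to peptidoglycan purified with boiling SDS and protease, and assay its endotoxin. Then check that any response survives a TLR4 inhibitor at a dose that abolishes your lipopolysaccharide control.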